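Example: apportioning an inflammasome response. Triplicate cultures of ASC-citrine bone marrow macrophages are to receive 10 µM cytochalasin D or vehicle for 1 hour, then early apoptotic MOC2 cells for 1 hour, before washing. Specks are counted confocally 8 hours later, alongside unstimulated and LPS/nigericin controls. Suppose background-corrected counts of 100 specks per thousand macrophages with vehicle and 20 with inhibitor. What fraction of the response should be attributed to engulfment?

Let's start with what we count: a speck is ASC-citrine condensed into one bright focus, whatever the trigger. If engulfment were irrelevant, we would expect similar counts in both arms, unless the drug interfered with assembly itself.

Could it? To explain this drop, it would have to prevent four fifths of specks directly. But ASC polymerises through its own pyrin domains, and macrophages treated with cytochalasin D generally still respond to soluble triggers such as nigericin. The drug is also reversible and is washed out eight hours before counting. Direct suppression of that size is unlikely, and adding the same drug pulse to an LPS/nigericin well would check it.

Could we be counting swallowed debris instead? Corpses can autofluoresce, but they would have to resemble intense, compact citrine foci that drain the cell's diffuse signal. Confocal imaging should separate these readily.

So we take (100 − 20)/100 and attribute about 80% of the speck response to engulfment, measured as the cytochalasin-sensitive fraction. We shouldn't call the remaining 20% definitely independent of engulfment, since some bound corpses may survive the wash and be eaten as actin recovers.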